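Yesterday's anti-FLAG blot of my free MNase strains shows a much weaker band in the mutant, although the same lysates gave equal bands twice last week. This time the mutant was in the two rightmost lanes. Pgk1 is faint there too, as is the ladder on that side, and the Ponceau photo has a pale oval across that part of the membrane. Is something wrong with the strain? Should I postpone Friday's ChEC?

Your strain is almost certainly fine, and I would keep Friday's ChEC. A pale oval on the Ponceau is the classic mark of an air bubble between gel and membrane. The faint ladder is the giveaway, since nothing about your mutant could affect it, and those same lysates have already given equal bands twice.

You only need to repeat the blot if you want a cleaner image or a fresh measurement. In that case:

- Use the same lysates and swap the lane positions, so that any local fault cannot land on the mutant again.
- Assemble the sandwich thoroughly wet, and roll it out after placing the membrane and again after the top filter paper. With PVDF, wet the whole sheet in methanol first, because a dry spot leaves a similar patch.
- Check the Ponceau before blocking, which saves spending antibody on a bad transfer. If the oval returns in the same place, replace the pads and inspect the cassette or plates for poor contact.

Don't try to correct yesterday's FLAG signal using Pgk1, since the loss varies across the patch and the two proteins run at different heights. File it as a transfer failure with the Ponceau photo, use last week's blots as your expression check, and start your cultures as planned.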